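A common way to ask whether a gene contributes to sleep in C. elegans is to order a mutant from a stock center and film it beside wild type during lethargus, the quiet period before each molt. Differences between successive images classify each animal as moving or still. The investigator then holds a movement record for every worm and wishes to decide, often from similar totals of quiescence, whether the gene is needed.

Establish the strain's background before making that decision. A second mutation can conceal a deficit, and adding animals only measures the misleading total more precisely. The stock-center ceh-17(np1) strain carries fln-2(ot611) and has roughly normal quiescence. Outcrossing uncovers shorter sleep bouts and longer motion bouts. Because crossing removes other variants too, fln-2 remains a candidate suppressor until it is reintroduced alone. Such masking is established for this one stock during lethargus, so check other mutants without assuming the outcome.

1. Genotype fln-2 by sequencing or allele-specific PCR in mutants, controls and mating males.
2. Backcross to verified wild type, confirming that the target allele remains and ot611 is absent.
3. Film wild type, the stock and the outcrossed line under matched conditions.
4. Regress sleep bout duration on preceding motion duration, genotype and their interaction, with a random effect for animal.

Wild-type worms sleep longer after longer activity. This relationship is impaired in both ceh-17 backgrounds, so the interaction can reveal a defect despite normal totals. A deficit that emerges only after outcrossing points to a background modifier.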